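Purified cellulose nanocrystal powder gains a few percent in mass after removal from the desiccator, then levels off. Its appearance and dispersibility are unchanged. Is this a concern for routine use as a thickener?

No, this is normal and the powder is fine to use. Dry cellulose nanocrystals take up water from the air until they reach equilibrium with the room, and a gain of a few percent that levels off is just what you would expect.

The only practical effect is on weighing. At 5% moisture, a nominal 2.0% suspension is really 1.9%. That rarely matters for routine thickening, but viscosity rises steeply with concentration near the gel point, so correct for it if you have a tight specification. Dry about 1 g at 105 °C to constant mass, cool it in the desiccator, and divide your target mass by the measured dry fraction. Discard that portion, since oven drying can make it harder to redisperse.

Otherwise, keep the stock tightly capped and use it as usual.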